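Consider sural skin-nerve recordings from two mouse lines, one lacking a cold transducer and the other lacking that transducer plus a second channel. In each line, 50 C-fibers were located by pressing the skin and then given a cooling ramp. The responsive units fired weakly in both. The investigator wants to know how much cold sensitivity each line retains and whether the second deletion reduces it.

Pressing recruits mechanosensitive fibers roughly in proportion to their abundance, however strongly they respond to cold. A class with frequency p therefore escapes n independent draws with probability (1 − p)^n. For p = 0.02 and n = 50, that happens about a third of the time.

Setting this probability to 0.05 gives np ≈ −ln(0.05) ≈ 3. An unseen class could thus reach 3/n, or 6%.

Its contribution to firing, however, is abundance multiplied by response size. Missing it can understate residual sensitivity and hide its loss from one line.

Detection therefore requires screening many fibers by their cold response. In every genotype, move ice just above the corium without contact, then isolate brisk responders for controlled cooling. Start at 33–35°C, since cooler baselines may obscure warm thresholds. Count positive filaments over all those tested, covering at least 100 per knockout with comparable effort.

Because this search selects on the outcome, responder prevalence must still come from the pressed sample. Its few hits remain suggestive until antagonists confirm channel dependence.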